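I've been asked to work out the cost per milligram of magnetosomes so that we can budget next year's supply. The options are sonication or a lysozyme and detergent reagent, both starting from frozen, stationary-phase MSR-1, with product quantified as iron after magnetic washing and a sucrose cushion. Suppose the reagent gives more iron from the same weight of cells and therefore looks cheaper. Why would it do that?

I should expect that result, because enzymatic preparations do give more iron. I also know that, at about 90% lysis, they still hold whole cells after ten magnetic washes and 60% sucrose.

Those cells might be the reason. They would bring unreleased crystals plus other iron, as only about 25–45% of a cell's iron is magnetite. Or perhaps the reagent damages magnetosome membranes, forming clumps that are captured more efficiently, though that hasn't been tested. In the first case I'd be pricing material we can't use, while in the second the gain is released magnetite. So I can't just discount by percent lysis.

I need to disperse both products and count cells by phase contrast with a DNA stain, checking myself against a known number added. Count times the original culture's iron per cell tells me the most they could hold. A large answer flags a risk without identifying the cause.

If it's minor beside the gap, and clumps can't be concealing cells, I'll cost on measured iron. Otherwise, I'll re-extract by sonication and budget from that yield.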